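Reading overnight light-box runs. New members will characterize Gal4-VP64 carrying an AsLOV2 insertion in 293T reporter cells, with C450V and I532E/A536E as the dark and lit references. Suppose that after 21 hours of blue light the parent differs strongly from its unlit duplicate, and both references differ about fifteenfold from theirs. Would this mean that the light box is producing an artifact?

1. Repeat the exposure with Gal4-VP64 lacking AsLOV2 before blaming the box. If it responds, light is affecting the assay independently of the domain. If it stays flat, the references are unsuitable as locked controls. Both can shift expression around twentyfold overnight in this switch, I532E/A536E probably because it only partly mimics the lit state.
2. Include Q513L, C450V and the parent in that run, each dark and lit at your working intensity and duration. Q513L is unresponsive in this setting, but other labs' results are mixed, so your own construct must decide.
3. Keep the reporter unsaturated and subtract autofluorescence, since a signal ceiling or a high background can disguise a response.
4. Check for a dark/light ratio near one and an absolute output equal to the parent's in darkness, because an inactive mutant also looks flat. For a switch that is off in darkness, confirm expression too.
5. Adopt whichever dark mimic meets both requirements. If neither does, record that the construct has no locked dark reference.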